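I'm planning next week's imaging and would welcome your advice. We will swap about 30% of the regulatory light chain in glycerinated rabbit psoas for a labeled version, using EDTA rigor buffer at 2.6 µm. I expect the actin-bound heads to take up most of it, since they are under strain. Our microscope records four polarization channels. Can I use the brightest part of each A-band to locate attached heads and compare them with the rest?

Subunits exchanged in rigor tend to enter best outside overlap, where access apparently outweighs any loosening by strain. Your brightest region will probably be the central P-zone, where many heads cannot reach actin.

Locate overlap geometrically instead. Its distance from the M-line is half the sarcomere length minus the thin-filament length, about 0.2 µm here. Fit each zone's label density with your measured blur, then compare heads using the intensity-normalized order parameter P2 from your four channels.

Other groups' findings are inconsistent, so verify the enrichment against a blurred, evenly labeled model.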